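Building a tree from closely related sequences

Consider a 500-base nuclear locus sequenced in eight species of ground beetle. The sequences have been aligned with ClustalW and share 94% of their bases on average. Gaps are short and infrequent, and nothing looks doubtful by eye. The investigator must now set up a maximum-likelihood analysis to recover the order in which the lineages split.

Two things govern the handling of gaps: where the alignment came from and what is being estimated.

Given true homologies and short indels, modeling gaps column by column improves topology appreciably. ClustalW, however, collapses separate columns together, forcing the model to give unrelated residues a shared history. Close similarity does not prevent this, and neither identity nor gap content reveals it. For the beetles, code gaps as missing and expect an advantage of a few percent at most.

Three qualifications apply. The indel model may narrowly win when substitutions and gaps are each near 2%. It can retain a better normalized branch score, which includes relative lengths, even while losing on topology. Longer gaps harm it on both measures, because each position counts as an event.

Evidence for the small differences is limited, and does not cover structural alignments, phylogeny-aware aligners, multi-residue models, or joint alignment and tree inference. To test a particular workflow, simulate comparable families, discard their gaps, realign them, and choose whichever treatment then recovers more of the generating trees.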